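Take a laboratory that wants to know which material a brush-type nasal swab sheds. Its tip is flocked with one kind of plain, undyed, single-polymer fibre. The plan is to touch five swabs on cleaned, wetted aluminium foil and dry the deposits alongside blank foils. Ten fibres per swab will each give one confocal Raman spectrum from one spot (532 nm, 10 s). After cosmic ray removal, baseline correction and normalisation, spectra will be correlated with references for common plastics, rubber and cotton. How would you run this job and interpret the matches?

Raman bands arise from a polymer's chemical bonds, which repeat along the whole fibre. Could one spot mislead us? Local orientation and crystallinity alter relative band heights, but in an undyed, single-polymer fibre they will not make nylon resemble polyester or cotton, and fifty fibres will expose any odd reading. One spot each is enough. We would focus on each fibre at a power low enough to avoid burning, process the spectra as planned and confirm the best match by its main bands. Stray fibres resembling those on the blanks count as background. A consistent match across all five swabs identifies the shed material, for example polyamide if the flock is nylon.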